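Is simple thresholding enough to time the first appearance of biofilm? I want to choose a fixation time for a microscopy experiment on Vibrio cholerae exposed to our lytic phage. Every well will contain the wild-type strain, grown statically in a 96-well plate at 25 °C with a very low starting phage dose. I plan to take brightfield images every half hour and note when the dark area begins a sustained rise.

Yes, it is. Thresholding needs extra care when the plate includes certain biofilm-defective mutants, such as those lacking the polysaccharide VPS. These can form aggregates under phage attack, which would be counted as biofilm if they entered the mask. You would then test your pipeline on a phage-treated VPS-null strain.

Your wells contain only wild type, which lyses under those conditions without making such aggregates. Normalize local contrast, use one threshold for all frames, and look over the masks as usual. Choose your fixation time from the sustained rise, with no size cap.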